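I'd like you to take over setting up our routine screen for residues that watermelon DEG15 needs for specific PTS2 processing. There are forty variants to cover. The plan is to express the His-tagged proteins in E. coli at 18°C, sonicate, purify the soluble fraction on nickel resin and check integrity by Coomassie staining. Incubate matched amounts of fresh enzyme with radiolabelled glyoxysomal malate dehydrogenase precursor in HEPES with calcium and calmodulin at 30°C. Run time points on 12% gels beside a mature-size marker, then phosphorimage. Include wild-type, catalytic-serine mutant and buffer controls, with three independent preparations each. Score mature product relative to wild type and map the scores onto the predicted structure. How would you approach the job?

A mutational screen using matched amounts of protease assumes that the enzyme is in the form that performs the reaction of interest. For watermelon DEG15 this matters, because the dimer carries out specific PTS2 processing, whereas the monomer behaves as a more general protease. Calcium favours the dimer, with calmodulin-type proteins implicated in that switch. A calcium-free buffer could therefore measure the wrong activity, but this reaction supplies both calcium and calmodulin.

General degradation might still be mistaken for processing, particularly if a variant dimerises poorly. The size marker excludes random breakdown, and the serine mutant excludes contaminating proteases. Which assumptions remain untested? Nothing shows that the additives actually put bacterial enzyme into its specific form, or that this one substrate would reveal a failure.

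Neither point follows from principles, and the answers are experimental findings. The malate dehydrogenase junction is so susceptible that general proteolysis also gives the mature product. DEG15 from E. coli can cut it without processing thiolase or citrate synthase precursors, even when calcium and calmodulin are supplied. The evidence is narrow, but the screen risks giving a reproducible map that says little about PTS2 specificity.

Thiolase and glyoxysomal citrate synthase precursors should therefore decide the scores. Test fresh wild type first, at 30°C for three hours and overnight, and proceed only if both yield mature bands absent from the negative controls. If they do not, keep that standard and compare the variants by complementing a deg15 knockout plant.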